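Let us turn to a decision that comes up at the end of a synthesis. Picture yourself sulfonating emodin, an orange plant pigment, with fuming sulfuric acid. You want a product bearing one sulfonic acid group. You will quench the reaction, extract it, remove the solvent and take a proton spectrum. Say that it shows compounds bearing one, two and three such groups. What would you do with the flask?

Add acetonitrile and hexane, and stir at room temperature. Take another spectrum after an hour, and another after three. In this emodin crude, the second and third sulfonic acid groups come off over roughly that period, and you are left with a single monosulfonic acid. A silica column in ten parts ethyl acetate to one part ethanol then gives you about three quarters of the theoretical yield.

Your instinct was probably to separate everything, or to throw it out and start again. Both choices treat the first spectrum as the final composition, when it has caught a material that is still changing. Those apparent by-products are part of your yield.

There is a question at the back. "What makes the groups fall off, and would you tell us something different if that explanation were wrong?"

Leftover acid and water might be hydrolysing them, but that has not been settled. And no, my advice would be the same, because it rests on the conversion itself. Stir the crude, measure it again, and then purify.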